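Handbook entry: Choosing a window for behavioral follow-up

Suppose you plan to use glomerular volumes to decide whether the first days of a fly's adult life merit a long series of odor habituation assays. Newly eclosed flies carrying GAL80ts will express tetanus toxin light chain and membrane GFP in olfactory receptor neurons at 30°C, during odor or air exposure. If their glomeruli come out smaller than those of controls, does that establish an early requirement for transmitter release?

The detail to notice is full toxin induction in very young flies. Adult-only expression can damage these axons, and anecdotes from one driver suggest that young, warm animals suffer most. Small glomeruli could therefore be injured ones.

1. Rear at 17°C with inactive-toxin controls, which reveal harm from heat, overexpression or background.
2. Omit the eight-day adult wait at 17°C used for other questions, because it would bypass the period you are studying.
3. Try 27.5°C for about four days of exposure. This may lessen damage, but the benefit is unproven.
4. Image projection neuron responses, because the goal is the weakest induction that still blocks output.
5. Grade axons and raw volumes blind, because scaling each genotype to itself erases baseline shrinkage.
6. If only active-toxin axons are damaged, cool further and recheck the block, since older flies are not an option. Use a second silencing method if health returns only with transmission.

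Base the behavioral series on this result only if the volume difference persists with intact, silenced axons.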